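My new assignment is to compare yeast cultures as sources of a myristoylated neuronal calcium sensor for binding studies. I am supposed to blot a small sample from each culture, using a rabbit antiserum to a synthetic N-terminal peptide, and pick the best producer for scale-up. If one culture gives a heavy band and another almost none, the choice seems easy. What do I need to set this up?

The darkness of each band will depend on how many molecules the antibodies can bind, and these antibodies were raised against a peptide with no lipid. Yeast can myristoylate Gly2. In parasites and human cells, acylation dependent on that residue conceals short Plasmodium calpain fusions from an N-terminal serum. Whether this extends to a full-length sensor, especially one without neighboring palmitate, is unsettled, so I'll treat mine as at risk. Otherwise I could end up choosing the culture that makes the most unacylated protein.

First, I need a count that ignores the lipid, since everything else rests on it. I'll put YFP on the sensor's C terminus for the screen and build a G2A copy as a nonmyristoylated reference.

Second, I'll grow both versions under each candidate condition and break the cells with beads in RIPA plus 5 mM EDTA and protease inhibitors. Equal loads will go through SDS-PAGE and onto nitrocellulose, followed by a 5% milk block. Boiling won't solve the problem, because myristate's amide linkage withstands it.

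Third, I'll probe with rabbit anti-GFP, initially at 1:5,000, and quantify the full-length band. After stripping, I'll apply the antiserum, initially at 1:250.

Fourth, I'll divide the antiserum reading by the tag reading. If that figure is clearly smaller for wild type than for G2A, the antiserum is missing some of my product, and its faint bands cannot be blamed on poor expression or clipping.

Fifth, the binding studies need acylated material, and neither antibody specifically reports that. I'll pull down the sensor through its tag and check for myristate by intact mass, expecting an increase of about 210 Da over the unacylated chain.

I'll scale up the condition that gives the most full-length wild-type protein by anti-GFP and shows that mass increase, however faint its antiserum band.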